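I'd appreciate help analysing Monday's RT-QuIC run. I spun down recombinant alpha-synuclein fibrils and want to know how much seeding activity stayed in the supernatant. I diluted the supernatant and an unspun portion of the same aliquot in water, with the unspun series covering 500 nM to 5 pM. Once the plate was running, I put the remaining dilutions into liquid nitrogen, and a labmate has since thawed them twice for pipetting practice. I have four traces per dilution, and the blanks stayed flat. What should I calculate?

The usual approach is to read the supernatant's lags against the unspun series, and its weakness is that it assumes handling has left the standards' potency unchanged. That can fail when fibrils are diluted in water and then frozen before use. They may seed earlier, especially at the dilute end, making unknowns look too weak.

Your dilutions went into nitrogen after the plate was loaded, so that freezing cannot have affected Monday's traces. Go ahead with the normal analysis.

Have someone mask the labels, then take each lag as the last time point before the trace lifts from baseline. Fit the linear stretch of the unspun series to lag = a − b × log10(concentration). For each supernatant dilution within that stretch, calculate 10^((a − lag)/b) and multiply by its dilution factor. Divide by the unspun stock concentration to get the fraction of activity remaining, and report the variation across wells and dilutions.

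If you repeat the experiment, dilute a new aliquot and let your labmate keep the leftovers.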